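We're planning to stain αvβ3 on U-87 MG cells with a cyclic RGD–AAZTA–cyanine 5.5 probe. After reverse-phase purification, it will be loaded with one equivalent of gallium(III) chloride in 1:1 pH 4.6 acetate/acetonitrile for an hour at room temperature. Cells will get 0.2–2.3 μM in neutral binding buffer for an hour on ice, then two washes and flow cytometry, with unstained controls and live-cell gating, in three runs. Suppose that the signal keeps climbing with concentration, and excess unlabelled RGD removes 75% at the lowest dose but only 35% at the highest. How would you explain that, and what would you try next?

Your cytometer counts cell-associated cyanine 5.5, whether it sits on an integrin or in the membrane. Without any receptor, this large, fairly hydrophobic dye would still give a signal that rose with concentration, but RGD would barely reduce it. Unstained controls cannot reveal that sticking, while ice and live-cell gating already limit endocytosis and dead-cell uptake.

The numbers fit a mixture of both kinds of binding. Call the signal above autofluorescence at 0.2 μM 100 units, of which 75 are blockable. If the other 25 scale linearly, they reach about 290 at 2.3 μM. That would be 65% of roughly 440, leaving about 155 blockable units. Specific binding therefore only doubles over an 11.5-fold dose range, suggesting half-saturation at very roughly 0.3 μM.

Incomplete competition could also lower the blocked fraction at high doses. That would matter with a modest, fixed amount of linear RGD, but is unlikely with a potent cyclic peptide at a hundredfold excess over the top dose. Some blockable signal could also come from αvβ5, which affects the receptor assignment without explaining the continuing climb.

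The likeliest explanation is saturable integrin binding plus nonspecific dye binding that dominates at micromolar doses. Next, titrate from about 10 nM to 1 μM, with a matched cyclic RGD block at every dose, and fit total minus blocked signal. Keep divalent cations in the buffer, include about 1% BSA during staining and washing, and expect the best routine staining at or below 0.2 μM. A matched RAD probe would test the sticking, and β3 knockdown would establish the αvβ3 share. If background remains troublesome, switch to a more heavily sulfonated dye.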